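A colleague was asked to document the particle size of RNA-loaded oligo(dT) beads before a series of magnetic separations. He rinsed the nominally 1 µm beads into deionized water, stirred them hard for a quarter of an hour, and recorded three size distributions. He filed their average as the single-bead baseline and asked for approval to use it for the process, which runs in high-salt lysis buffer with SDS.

This baseline should not be approved yet, because nothing shows that the beads were single. The choice of water follows from salt screening, but loaded beads can behave in the opposite order. Expect them to stay close to 1.1 µm in the SDS lysis buffer, whereas water can give about 3 µm below a gram per liter and about 6 µm at several grams per liter. Hard stirring does not prevent this. Most growth occurs within five minutes, so his later readings could agree well and still describe agglomerates. Using that diameter would overpredict capture.

He should repeat the measurement in process buffer, highest bead concentration first. He should probe-sonicate for one minute at about 50 kW/m³ in 0.4 L, take a reading at once, and continue at five-minute intervals while stirring. The baseline is acceptable when the median holds near the nominal size and microscopy shows separate beads. Stored samples need redispersing even in lysis buffer, and binding capacity should be checked afterward. These sizes are not established for every bead and RNA, so his own time course should decide.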